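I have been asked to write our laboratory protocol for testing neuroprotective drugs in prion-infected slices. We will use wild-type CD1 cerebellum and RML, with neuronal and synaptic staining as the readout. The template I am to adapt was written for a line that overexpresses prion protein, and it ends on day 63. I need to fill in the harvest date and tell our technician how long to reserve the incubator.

Day 63 leaves me nothing detectable to rescue. In CD1 slices, prions plateau near day 77, but Rbfox3 and Syn1 fall measurably only around day 140.

I'll require a pilot with two preparations, staining infected, mock-exposed and anti-prion-treated infected slices on days 84, 112, 140 and 168. If rescuable loss against age-matched mocks appears late, we'll compare drugs at days 140–168, with 168 primary. If it appears sooner, we can shorten the protocol. If loss or rescue is missing, screening waits. I'm reserving 24 weeks for the pilot.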